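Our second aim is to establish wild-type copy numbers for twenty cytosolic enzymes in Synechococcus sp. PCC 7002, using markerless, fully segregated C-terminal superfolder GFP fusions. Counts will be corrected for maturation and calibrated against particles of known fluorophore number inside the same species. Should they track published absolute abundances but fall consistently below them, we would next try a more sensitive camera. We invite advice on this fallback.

Review. Absorption of the signal by pigments is the explanation most readers will offer, but your standards sit within the same pigmented cells. I am more interested in the fact that all twenty targets are rebuilt in the same way in order to be seen. A common modification can impose a common change in quantity, which preserves the trend while displacing every value. Better detection would simply measure the changed quantities more precisely.

If GFP makes these enzymes scarcer, your microscope would be right about the fusions and your wild-type figures would still be low. When the new camera agreed with the old one, you might wrongly decide that the published values were inflated.

There is reason to suspect this. In Synechococcus elongatus, scarless C-terminal mNeonGreen-3xFLAG fusions tend to reach only half the native level, although their brightness broadly follows published abundances. Degradation may be responsible. Support for that factor is narrow, and both your host and your tag differ, so it shouldn't be borrowed.

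Replace the camera with a direct comparison. Choose several unrelated enzymes, and grow about four cultures of each tagged strain alongside the wild type. Compare whole-cell lysates by mass spectrometry of shared native peptides, normalized to the bulk proteome. If tagging explains the gap, the tagged-to-wild-type ratios should fall below one by a matching amount. Divide all twenty counts by a common ratio only if those tested agree, and otherwise measure each enzyme's own.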